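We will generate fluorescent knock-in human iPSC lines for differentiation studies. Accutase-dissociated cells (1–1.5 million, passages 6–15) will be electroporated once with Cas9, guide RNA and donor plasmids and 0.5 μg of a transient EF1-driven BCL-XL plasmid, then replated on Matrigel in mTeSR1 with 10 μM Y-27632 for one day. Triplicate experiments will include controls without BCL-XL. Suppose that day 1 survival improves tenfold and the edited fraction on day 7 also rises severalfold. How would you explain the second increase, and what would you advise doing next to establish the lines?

Let's follow one cell. It loses its neighbours, receives a pulse and fills with plasmid DNA, and within hours Cas9 starts cutting. Y-27632 eases the dissociation stress, but iPSCs also die readily from DNA load and p53 activation after a break. The cells that received the most Cas9 and donor, our best candidates for editing, are therefore the likeliest to die. Those same cells also receive the most BCL-XL, which blocks mitochondrial apoptosis long enough for repair. Rescuing all cells equally would leave the edited fraction unchanged, whereas preferentially rescuing these cells raises it.

Could we also be selecting abnormal cells? BCL-XL does drive the advantage of 20q11.21 gains, but that advantage comes from permanent, heritable overexpression. Our plasmid dilutes away over days, and supplying BCL-XL does not amplify its locus. It may even temporarily reduce the advantage of existing variants. Some cells with faulty repair could survive, but abnormalities would have to affect most clones to defeat the approach, which is unlikely after one brief exposure in healthy, early-passage cultures.

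Could day 7 fluorescence come from leftover donor? By then, repeated divisions should have removed most free plasmid, and a promoterless donor would give little signal anyway. If ours carries its own promoter, we check that fluorescence persists after another passage.

So we attribute the increase mainly to preferential survival of well-transfected, cut cells, with no need to invoke a direct boost to homologous repair. We should keep the transient BCL-XL step and isolate several independent clones, sorting by fluorescence if the locus is expressed. We then sequence both junctions and the other allele, check donor copy number and exclude integration of the plasmids, especially BCL-XL. Before banking two or three clones per line, we confirm pluripotency, differentiation and karyotype, including a 20q11.21 copy-number assay because banding can miss that gain.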